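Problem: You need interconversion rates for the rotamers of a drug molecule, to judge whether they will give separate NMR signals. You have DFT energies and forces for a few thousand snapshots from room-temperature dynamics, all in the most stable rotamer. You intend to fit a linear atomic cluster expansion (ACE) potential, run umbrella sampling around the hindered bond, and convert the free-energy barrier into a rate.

Check first: The rate depends exponentially on a barrier your snapshots never reach, and the energy reference affects its shape. ACE interaction terms vanish as atoms separate, so subtracting the mean training energy makes free atoms as stable as the drug. The unsampled barrier can then become an energy drop, even with every bond intact. Isolated-atom references force the fit to build a deep binding well.

Remedy:

1. Calculate each element's isolated-atom energy E0(Z) in its ground spin state, with the DFT settings used for the snapshots.
2. Form E_bind = E_total − Σ_Z N_Z E0(Z), where N_Z counts atoms of element Z. Expect several negative eV per atom. Do not center the values or allow a free intercept.
3. Fix the one-body terms to E0(Z) and fit energies and forces together. Supply raw energies if your program does the subtraction.
4. Give the many-body basis an inner cutoff against short-range oscillations, and add a low-degree pair basis for repulsion.
5. Minimize ‖Ψc − t‖² + λ‖Γc‖², with weighted design matrix Ψ, coefficients c and weighted targets t. Make Γ diagonal, with entries Σ(n^p + l^p) over each basis function's radial and angular indices.
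6. Select λ and p using validation errors and DFT torsion and stretch scans beyond the sampled range. Accept somewhat worse forces to remove false dips.
7. Test fresh scans, run dynamics at the NMR temperature, and recompute snapshots with DFT, including some near the barrier.

Caution: A centered fit may have slightly lower test errors, but those only describe the sampled rotamer. Direct evidence for the reference choice is thin, and the benefit in dynamics is inferred. The barrier may still be too high, so compare it with DFT and add training geometries there if needed before quoting a rate.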